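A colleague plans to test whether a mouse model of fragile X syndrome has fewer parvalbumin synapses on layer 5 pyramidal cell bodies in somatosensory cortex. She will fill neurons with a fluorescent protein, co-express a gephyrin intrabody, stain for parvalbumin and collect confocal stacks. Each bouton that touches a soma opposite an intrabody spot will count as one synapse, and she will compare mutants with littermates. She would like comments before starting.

The synapse definition needs revising. With this kind of imaging, about 60% of parvalbumin (PV) boutons touching a soma can lack intrabody signal. Some of those may synapse on other cells, so she should not simply count them all. But a fifth to a third of real inhibitory synapses on these somata lack detectable gephyrin, and her rule excludes them.

Because laboratories do not all find the same thing, she should begin with about three mice per genotype, adding VGAT and GABA-A α1 stains. With the intrabody channel concealed, she should select about 100 PV/VGAT contacts per mouse with α1 toward the soma, then score gephyrin in all planes. Adjacent dendrites provide the staining control, and offset channels give the chance level.

If both genotypes are almost entirely positive, well beyond chance, her plan can stand. If high-resolution imaging shows that the negatives are synapses, she should try counting with the fill, PV, VGAT and α1. That confocal version is unproven, so she should validate it against array tomography and then use it for the comparison.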